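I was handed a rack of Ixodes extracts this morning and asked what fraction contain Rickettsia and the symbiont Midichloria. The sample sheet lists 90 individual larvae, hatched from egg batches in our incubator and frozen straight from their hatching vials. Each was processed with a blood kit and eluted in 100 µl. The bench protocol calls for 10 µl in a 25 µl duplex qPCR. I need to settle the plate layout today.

Each result arises from whatever bacterial DNA survives extraction and lands in my pipette tip, together with anything else that came through the column. More eluate means more copies, provided the reaction tolerates it.

That proviso matters for ticks removed from animals. Their extracts can abolish amplification of one or both targets, even without visible blood. For those I would use 2 µl and count spike failures across dozens of extracts.

These larvae, though, went from hatching vial to freezer. They have never attached to anything, so I have no reason to take that precaution. They are also tiny, which makes sensitivity my real concern. If an eluate holds 20 copies, the best detection probability is 1 − exp(−2), or 86%, with one 10 µl well, against 33% with one 2 µl well.

I will keep the protocol at 10 µl, with standards, extraction blanks and no-template wells. Findings on tick inhibition differ among labs, so I will confirm that the routine spiked control amplifies for both targets. Then I will report positives over larvae tested, by egg batch.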